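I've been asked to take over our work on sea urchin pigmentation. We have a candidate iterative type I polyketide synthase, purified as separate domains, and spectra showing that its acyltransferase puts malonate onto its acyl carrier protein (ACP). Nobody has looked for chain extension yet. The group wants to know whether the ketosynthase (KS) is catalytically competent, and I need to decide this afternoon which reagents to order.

Normal loading of an excised ACP can coexist with no detectable product, even when its KS is active. So I'm ordering *E. coli* holo-ACP for the very first assay, as this stand-alone carrier may work where adjusting boundaries and conditions would not. Whether that extends from a bird enzyme to urchins needs testing. I'll match holo concentrations, confirm KS priming and loading of both carriers, and compare KS-dependent products, including longer chains in case this synthase is nonreducing. If neither carrier delivers, the KS fragment becomes a suspect too, and I'll move to the undivided protein.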